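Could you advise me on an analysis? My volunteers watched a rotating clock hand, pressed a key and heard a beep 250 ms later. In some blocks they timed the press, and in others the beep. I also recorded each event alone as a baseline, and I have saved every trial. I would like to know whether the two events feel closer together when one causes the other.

Plan to model individual trials, because subtracting baseline means cannot answer this. Occasionally reporting the wrong event moves both means inward by roughly the error rate times the delay, so 4% errors would mimic 10 ms of binding here.

Time all reports from the press, keeping outliers. Fix each volunteer's two normal densities from their baselines, adding 250 ms for the beep. Fit (1 − p) × requested-event density + p × other-event density, with one error rate p. Before claiming perceptual change, compare each person's AIC against baseline-only and causal-inference models, the latter integrating events that seem causally linked.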